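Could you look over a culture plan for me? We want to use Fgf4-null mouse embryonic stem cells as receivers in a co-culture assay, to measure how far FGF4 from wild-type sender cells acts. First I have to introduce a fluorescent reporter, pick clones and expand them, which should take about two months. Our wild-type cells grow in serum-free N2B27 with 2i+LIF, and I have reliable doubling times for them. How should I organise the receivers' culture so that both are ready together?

Carry the receivers in 2i+LIF plus 10% fetal bovine serum, on fibronectin, throughout transfection, picking and expansion. Leave the inhibitors and LIF at their usual concentrations. Your senders' medium looks suitable because it already suppresses MEK, but Fgf4-null cells kept in it long term can proliferate very poorly. You could end up blaming the reporter and throwing away good clones.

Time the work from the receivers' own counts, since they may lag even with serum. Divide harvest by input to get the fold expansion, F, and calculate doubling time as t × ln(2)/ln(F) for a passage lasting t. Keep splits at 1:F or denser, and freeze each promising clone early.

Take the serum away at least one full day before mixing the cells. Otherwise its signals could hide those from your senders, which can stay serum-free throughout.

The mechanism is unknown, and the warning comes from a single laboratory. To check it in your cells, follow a couple of clones with and without serum over the two months.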